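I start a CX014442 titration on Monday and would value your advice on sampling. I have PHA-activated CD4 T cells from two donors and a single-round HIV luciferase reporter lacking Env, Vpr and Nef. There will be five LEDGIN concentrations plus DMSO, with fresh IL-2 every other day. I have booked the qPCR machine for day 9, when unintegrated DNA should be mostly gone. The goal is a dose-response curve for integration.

Move the main harvest to about day 3 and use nested Alu-LTR qPCR, normalized to a single-copy gene. Fit treated copies divided by DMSO copies.

Cells expressing even your reporter appear to be outgrown, while LEDGIN-silenced proviruses persist, so day 9 could give a flat or inverted curve.

Assay the same cultures again around day 7 and divide by their day 3 values. If this retention rises with dose, late counts understate inhibition. Check both donors, because the supporting evidence is limited and the outgrowth is inferred.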